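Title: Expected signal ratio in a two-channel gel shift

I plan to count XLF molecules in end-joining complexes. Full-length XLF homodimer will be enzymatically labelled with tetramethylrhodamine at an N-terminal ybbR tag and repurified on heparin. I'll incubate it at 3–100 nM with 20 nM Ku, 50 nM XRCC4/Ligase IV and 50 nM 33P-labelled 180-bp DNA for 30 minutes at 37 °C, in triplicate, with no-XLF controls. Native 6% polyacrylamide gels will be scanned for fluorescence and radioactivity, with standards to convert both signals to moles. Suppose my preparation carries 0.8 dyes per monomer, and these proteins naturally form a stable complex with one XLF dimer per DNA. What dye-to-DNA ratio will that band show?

Once both channels are converted to moles, the ratio is the number of XLF monomers per DNA multiplied by the dyes per monomer. One dimer supplies two monomers, giving 2 × 0.8 = 1.6.

This assumes that labelled XLF enters the complex as readily as unlabelled XLF. If the dye hindered binding, the band would be enriched for unlabelled protein and read low. However, ybbR is a short peptide carrying one small dye at a defined site. At the N terminus, it is far in sequence from the C-terminal Ku-binding motif and leaves the XRCC4-binding residues of the head domain unmodified, so there is little reason to expect strong discrimination. With random labelling, about 64% of dimers carry two dyes, 32% carry one and only 4% carry none, so a modest preference would barely move the average.

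The titration mainly changes how much complex forms. At 3 nM XLF, the band will be faint, and it will strengthen as XLF rises until another component, probably Ku, becomes limiting. Free DNA and complexes lacking XLF do not enter the ratio for a resolved XLF-containing band, and the no-XLF lanes show where they run. Because the complex is stable, little XLF should be lost during electrophoresis.

The band should show about 1.6 dyes per DNA, which, divided by 0.8, gives two XLF monomers, or one dimer.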